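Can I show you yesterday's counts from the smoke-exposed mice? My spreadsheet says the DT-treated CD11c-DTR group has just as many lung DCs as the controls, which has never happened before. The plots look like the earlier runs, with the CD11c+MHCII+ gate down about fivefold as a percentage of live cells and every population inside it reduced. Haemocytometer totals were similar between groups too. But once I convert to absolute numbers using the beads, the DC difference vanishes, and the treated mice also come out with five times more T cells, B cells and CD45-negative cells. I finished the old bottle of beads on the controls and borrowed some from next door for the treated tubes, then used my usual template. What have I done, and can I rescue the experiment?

Almost certainly the borrowed beads were about fivefold less concentrated than your template assumes, inflating every count in the treated tubes. Your percentages and haemocytometer totals say the depletion worked.

Get the concentration from next door's bottle and recalculate: cells per tube = (cell events / bead events) × beads actually added. Then scale for the fraction of lung stained. T cells, B cells and CD45-negative cells should return to about control levels.

If the concentrations match, check the volume added and whether your bead gate catches the new beads, which may scatter or fluoresce differently. Otherwise, suspect settled beads, which you can't correct for afterwards.

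In that case, multiply each haemocytometer total by the DC fraction of live cells, for both groups. Next time, use one well-vortexed lot throughout.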